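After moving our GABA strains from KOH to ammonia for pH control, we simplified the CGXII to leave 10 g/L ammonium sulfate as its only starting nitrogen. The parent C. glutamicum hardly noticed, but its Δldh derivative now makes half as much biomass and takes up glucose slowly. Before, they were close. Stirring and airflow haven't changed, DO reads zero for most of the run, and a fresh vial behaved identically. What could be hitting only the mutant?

My first suspect is the lost urea, along with the cut in total nitrogen. Ammonia now arrives only when the culture acidifies, so the lactate-producing parent gets extra while Δldh gets much less. Your 10 g/L ammonium sulfate supplies 2.1 g/L nitrogen, about a third of full CGXII. That covers roughly 17 g/L dry cells before any GABA is made, and every 10 g/L of GABA takes another 1.4 g/L of nitrogen.

Compare the base totals and measure ammonium where the mutant slows.

- If it is down to a few mM, restore 20 g/L ammonium sulfate plus 5 g/L urea, or feed ammonium sulfate independently of pH to stay above about 50 mM. Renewed glucose uptake after a 5 g/L pulse would confirm it.
- If ammonium is plentiful, still restore the urea. The mutant may miss the CO2 it releases, because it relies on carboxylation to dispose of NADH as succinate. That mechanism is unproven, so try 20 to 50 mM bicarbonate separately to check.
- If neither helps, check whether the potassium from KOH was covering a shortfall, by adding about 20 mM KCl.

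Next run, compare both strains in duplicate with and without 5 g/L filter-sterilised urea, all on ammonia, with acid ready for an early pH rise. Look for the mutant's growth and glucose uptake to approach the parent's. The fallback is your old recipe with KOH, which also gives both strains equal nitrogen. Hold off ranking their GABA titres until this is sorted, since the poor grower could still be the better producer.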